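**Finding the puncture in mouse filament perforation models**

In mice undergoing filament perforation to model subarachnoid hemorrhage, the filament can pierce the proximal intracranial internal carotid artery (ICA), short of its bifurcation into the middle and anterior cerebral arteries (MCA and ACA). Sampling only the bifurcation can therefore miss the tear. The filament can also exit through the proximal ACA, and feeling resistance does not establish where it is.

In freshly euthanized young adult females, half or more of punctures can lie in the proximal ICA. This holds for C57Bl/6N and CD1 mice with blunted Prolene filaments. Proximal injury also occurs in live mice, but its frequency there isn't established.

One possible explanation is that the filament fails to follow a bend in the proximal ICA, which is sharper in C57Bl/6J than in CD1 mice. Alternatively, the filament's thickness, tip, stiffness and insertion path may matter more than anatomy, particularly in an unpressurized artery.

Any blindly advanced filament may exit somewhere other than intended. Whatever the strain or filament, treat the site as unknown and keep extra tissue, which costs little.

**Checking the site**

If your conclusion depends on the site, map it first in 6–10 freshly euthanized mice, using your usual strain, operator, filament and head position. Any exit away from the bifurcation means sampling the whole segment. If all exits lie at the bifurcation, focus sectioning there but keep the whole segment.

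This is a workable mapping method:

1. Advance a blunted filament (for example, 6-0 in C57Bl/6 or 5-0 in CD1) about 2 mm past resistance, and leave it in place. Resistance is sometimes absent.
2. Open the skull laterally from the foramen magnum and remove the calvarium.
3. Press gently on the cerebellum to open a gap between the brain and skull base.
4. Under a microscope, follow the filament from the carotid canal and record its exit. Cut it before removing the brain.

**Collecting the tear**

Try the following first. It covers the known sites, although how reliably it recovers an intact tear isn't established.

1. Collect the whole intracranial ICA from the carotid canal onward, including an MCA stump and the proximal ACA.
2. Section from the proximal end.
3. If you find no complete breach, examine the stump in the skull base, or try decalcifying bone and artery together.

**Choosing an approach**

Sampling the bifurcation is right when you have seen the filament exit there in that animal. To confirm or grade hemorrhage, use pressure monitoring, CT or clot inspection, none of which requires finding the hole. If you need the tear and have not seen the exit, keep the whole segment.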